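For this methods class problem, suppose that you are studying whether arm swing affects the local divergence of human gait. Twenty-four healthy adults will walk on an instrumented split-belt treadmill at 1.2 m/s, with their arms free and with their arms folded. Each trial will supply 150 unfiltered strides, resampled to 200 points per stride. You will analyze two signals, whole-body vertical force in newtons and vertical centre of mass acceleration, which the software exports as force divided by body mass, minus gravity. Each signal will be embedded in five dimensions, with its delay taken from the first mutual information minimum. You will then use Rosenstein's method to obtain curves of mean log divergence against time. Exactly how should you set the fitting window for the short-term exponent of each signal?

Before choosing two windows, we should ask whether we really have two signals. The exported acceleration is a = F/m − g, so for each person it is simply the force rescaled and shifted.

Could the embedding make them differ? Mutual information is unchanged by that transformation, provided the bins scale with the data, so we get the same delay. Subtracting gravity cancels whenever we take a difference between states, and dividing by mass shrinks every distance equally. We therefore select the same nearest neighbours.

Could the units alter the slope? Each acceleration distance is the force distance divided by m, so its logarithm is the force log distance minus ln m. The curves are parallel, with the same bends and the same slope over any shared interval. Nor can acceleration be noisier, since it involves no differentiation. Separate windows could only manufacture a difference.

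That leaves where to put the shared window. Whole-body vertical force repeats roughly every step, so half a stride covers one loading cycle, whereas a full stride risks including more of the plateau. With unfiltered data, we may also see an initial jump, because some neighbours are close only through chance noise. That could inflate the slope, and nothing stated tells us by how much. Choosing each trial's straightest stretch would not solve this, since it could confound arm condition with fitting interval.

We should therefore fit both signals from 0 to 0.5 stride, which is lags 0 through 100 because 0.5 × 200 = 100, for every participant and both conditions, and express the slope per stride. As one precaution, we should check that any arm effect survives dropping the initial jump by the same number of lags everywhere.

The window is a reasonable choice rather than a unique optimum, but the equivalence is mathematically certain. We expect identical exponents apart from rounding, and should report them as one result.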